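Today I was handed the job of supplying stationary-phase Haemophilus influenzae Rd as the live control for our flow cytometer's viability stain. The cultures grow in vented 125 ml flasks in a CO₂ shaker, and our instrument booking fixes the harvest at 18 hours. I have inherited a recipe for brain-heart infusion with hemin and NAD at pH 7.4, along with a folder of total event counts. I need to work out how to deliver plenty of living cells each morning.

Total events will not tell me that, because dead cells pass through the laser too. I need colony counts at the hour of our booking.

What happens in the flask before then? The cells make acid, so by morning they are no longer at the pH written in the recipe. Extra base at the outset should offset some of that. My instinct is to try 7.7, but this species grows well from 9.0, where live yield can be about fourfold higher. My range has to reach that far.

I will titrate cooled, autoclaved broth with NaOH to 7.5, 8.5 and 9.0 and filter it. Hemin and NAD will go in at the last moment, since NAD is unstable in alkali. Every flask gets the same inoculum. At 18 hours I will read the pH, plate dilutions, and work out colonies × dilution factor ÷ ml plated. The best count across three separate days decides the recipe.

Support for 9.0 is limited, so my flasks may favor another value. I also need to confirm that culture pH does not alter the staining.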